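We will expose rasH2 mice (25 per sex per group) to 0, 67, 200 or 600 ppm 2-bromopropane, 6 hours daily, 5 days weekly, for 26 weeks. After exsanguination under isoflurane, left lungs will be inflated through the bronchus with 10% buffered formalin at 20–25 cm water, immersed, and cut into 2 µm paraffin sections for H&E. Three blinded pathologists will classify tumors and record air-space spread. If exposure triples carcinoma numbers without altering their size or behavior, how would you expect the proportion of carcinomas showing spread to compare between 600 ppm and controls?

One concern is that apparent air-space spread can be produced during processing. Formalin running down the bronchus, or a blade passing through a tumor, can move loose cells into nearby alveoli, and blinding cannot remove that artifact. However, 20–25 cm water is a standard, gentle inflation pressure, and both groups receive the same handling. To create a group difference, exposed tumors would have to be larger or more friable, which your premise excludes. Any artifact should affect the absolute proportion similarly in both groups.

A second possibility is that having more tumors lets cells shed from one carcinoma be credited to another, or makes a neighboring lesion look like spread. That would require lungs crowded enough for tumor margins often to lie close together. Carcinomas are uncommon in control rasH2 mice at 26 weeks, so even a tripling should leave most affected left lungs with a single carcinoma. Misattribution should be minor.

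That scarcity does limit precision. Fifty control left lungs may yield only a handful of carcinomas, and possibly none. With four, for example, one changed call moves the proportion by 25 percentage points, so the observed percentages could differ considerably by chance.

I would expect the proportion of carcinomas showing spread to be about the same at 600 ppm as in controls. There should be roughly three times as many carcinomas with spread, and more mice with at least one, simply because there are three times as many carcinomas. Report the positive and total carcinoma counts together, since an increase in spread per mouse would not show that exposure makes the tumors more aggressive.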